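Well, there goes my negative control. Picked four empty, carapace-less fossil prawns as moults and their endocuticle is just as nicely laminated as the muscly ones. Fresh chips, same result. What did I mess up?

Probably nothing. The likeliest explanation is that they are moults, since prawns can shed their cuticle with even the fine inner laminae intact. Resorption before moulting is only partial, and the loss of inner lamination that can mark thick-shelled lobster moults is no reliable guide in thin prawn cuticle. Getting the same result from fresh chips of four specimens makes a preparation accident unlikely, so I'd stop chipping.

The other real possibility is that they are carcasses that lost their muscle and carapace through decay, though that is less likely if prawns from the same beds routinely preserve muscle. The quickest check is the whole fossil under a stereomicroscope. An empty shell with legs, sternum and abdomen neatly connected favours a moult, especially with a detached carapace nearby. Gut fill or muscle remnants indicate a carcass, while general loosening of the joints leaves it uncertain. Try 365 nm ultraviolet for faint phosphatised muscle, looking for fibres since cuticle glows too, and inspect any counterparts in case the carapace and muscle went with the other slab.

It is also worth confirming the layer in your existing images, since exocuticle is laminated too. Look for a complete section from outer surface to matrix, with two distinguishable laminated zones. I wouldn't fall back on a thinner endocuticle or a ragged inner edge. Neither is an established sign of moulting, and chips break unevenly and split between layers. Comparing the inner zone's share of the total thickness would need flat sections at the same body position in many similarly sized animals, ideally with the labels hidden.

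For a control of known origin, get about five fresh moults and five carcasses of a modern prawn, prepare them identically and image the same abdominal segment. Collect the moults promptly, because prawns eat them. If those are laminated too, you have direct support for dropping the criterion.

Either way, classify your fossils by soft tissue and articulation, and move anything you called a carcass or probable carcass on lamination alone to an indeterminate group. Keep these four in the study as probable moults, because evidence that lamination fails to separate the groups is worth reporting.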